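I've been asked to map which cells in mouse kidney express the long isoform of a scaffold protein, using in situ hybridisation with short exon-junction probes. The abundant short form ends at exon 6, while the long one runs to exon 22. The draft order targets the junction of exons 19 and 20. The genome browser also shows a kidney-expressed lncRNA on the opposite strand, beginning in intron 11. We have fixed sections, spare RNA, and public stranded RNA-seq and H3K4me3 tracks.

What else could carry the 19–20 junction? That lncRNA's promoter might fire both ways. If so, a sense RNA could start in intron 11 and splice an unlisted first exon onto exons 12 onward. My probe would then light up cells that make no long isoform. Its strand specificity would be no help, because both RNAs run in the same direction.

This happens at Trdn in mouse heart, but I don't know whether it happens here. I'll locate the H3K4me3 peak in intron 11, then search beside it for renewed sense coverage and split reads entering exon 12. Until that is settled, I'll regard exons 12–22 as ambiguous.

The probe needs host sequence from before the promoter, at a splice the short form never makes. The 11–12 junction fits, and also shows that transcription passed the promoter. To check it in bulk RNA, I'll use a forward primer in exon 11 and a reverse primer in exon 12.

I'll put the 19–20 probe on adjacent sections. Regions stained only by that probe would suggest internal initiation, although probe sensitivity can differ, so I would confirm by 5′ RACE. Excluding intermediate isoforms would need long reads.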